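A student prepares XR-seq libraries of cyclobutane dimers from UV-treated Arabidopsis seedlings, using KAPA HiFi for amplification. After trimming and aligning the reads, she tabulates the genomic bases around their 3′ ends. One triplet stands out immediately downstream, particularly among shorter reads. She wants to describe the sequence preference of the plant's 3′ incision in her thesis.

Question 1. What should she compare the triplet with, and why?

Answer. She should compare it with her 3′ adapter's first three bases. KAPA HiFi can amplify unligated fragments when the primer anneals to similar bases within the insert. These are then trimmed as adapter, so the end shifts toward the lesion and the triplet lands in the flank.

Question 2. How should she test and correct the data?

Answer. For every read length, she calculates the fraction of reads followed, on their own strand, by the adapter's opening triplet. She divides this by the product of the three background base frequencies. If there is enrichment, strongest in short reads, she removes all matching reads, whatever their length, and all matching background sites. This costs roughly 1–2% of genuine cuts. Extending the reads would be wrong, since their true ends are unknown.

Question 3. How can she tell whether it helped?

Answer. She plots mismatch positions by length for reads whose only mismatch is cytosine to thymine, a mark of the dimer. An excess 1–3 nucleotides from the 3′ end should diminish. That supports mispriming without proving it for any single read.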